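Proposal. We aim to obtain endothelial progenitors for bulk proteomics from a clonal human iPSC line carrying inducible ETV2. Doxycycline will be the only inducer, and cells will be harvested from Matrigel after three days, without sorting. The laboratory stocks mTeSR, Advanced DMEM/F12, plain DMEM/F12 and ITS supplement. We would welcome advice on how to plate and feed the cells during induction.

Review. The proposal leaves open what will surround the cells while they change identity, as though any nourishing liquid would serve. Media with similar names can carry different signals, however, and whatever keeps the wanted cells comfortable may also sustain the unwanted ones. With no purification afterwards, everything that survives enters the sample.

For ETV2 alone, the ranking has to be known, as it can't be deduced. Expect roughly 30% CD31+CD144+ cells in medium based on Advanced DMEM/F12 and roughly 80% in mTeSR. Both contain insulin, which lowers purity but can't account for the gap between them. That richer media shelter unconverted cells remains unproven. With either, you would credit endothelium with proteins from other cells.

Please specify plain, insulin-free DMEM/F12, and leave out the ITS. Seed about 2 million cells per six-well well in mTeSR with 10 µM Y-27632. A day later, when they are nearly confluent, rinse and switch to the plain medium with 1 µg/mL doxycycline, renewed daily. Expect over 95% double-positive cells at 72 hours, but fewer cells than you plated, and size the protein preparation accordingly.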